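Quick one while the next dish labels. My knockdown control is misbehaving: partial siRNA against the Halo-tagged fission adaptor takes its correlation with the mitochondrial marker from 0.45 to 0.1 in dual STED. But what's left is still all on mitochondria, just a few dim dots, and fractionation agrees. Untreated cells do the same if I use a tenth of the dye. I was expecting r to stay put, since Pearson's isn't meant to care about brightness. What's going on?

Your knockdown is probably fine, but the adaptor is now too sparse in STED for a meaningful correlation. Pearson's r ignores brightness only when signal and noise scale together. With fewer photons, shot noise and background make up more of the Halo channel's variance, and since neither correlates with the mitochondrial marker, r slides towards zero. Sparse labelling adds to this, because a few dots show where the adaptor is, but their profile mostly reflects which molecules you happened to detect. Your tenth-dye experiment is the right control, as it reproduces the drop without changing the biology.

For the question of location, measure the fraction of background-subtracted Halo signal inside a mask made from the mitochondrial channel, or the fraction of dots on that mask. Compare it with randomly placed dots within the cytoplasm, and use labelled cells without Halo to set the background. Report intensity per mitochondrial area separately as your measure of knockdown.

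If you need r, try a GFP-tagged adaptor in confocal, which pools more molecules per spot, and give Halo and STED to the mitochondrial marker. That limits the comparison to about 250 nm, and GFP may also be too dim, so pilot it in the knockdown. With your current cells, compare the knockdown with untreated cells labelled to the same brightness. You can also take two consecutive frames of each channel and divide r by the square root of the product of their frame-to-frame correlations. That corrects for shot noise, though not sparse labelling, and becomes unreliable when very dim.

For the dish that's labelling now, keep the dye saturating and collect those repeat frames. Raising the gain won't help.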